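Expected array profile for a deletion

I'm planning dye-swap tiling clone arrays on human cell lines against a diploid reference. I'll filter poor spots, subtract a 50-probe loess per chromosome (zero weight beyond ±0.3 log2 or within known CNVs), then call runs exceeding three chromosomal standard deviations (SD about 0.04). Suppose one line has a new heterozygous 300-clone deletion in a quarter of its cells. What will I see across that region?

Start with the size of the signal. Losing one copy in a quarter of the cells gives a mean copy number of 1.75, so the log2 ratio is about −0.19. Against your calling threshold of about 0.12, that would be easy to see if it survived the correction.

The risk is that the loess treats it as wave. Your weighting protects shifts beyond ±0.3 and known CNVs, but this deletion is new and sits about 0.11 inside the cutoff. With noise of 0.04, nearly every deleted clone keeps its weight, and any compression of the ratios makes that more certain. The smoother would do little harm to an event only a few clones long, but yours is six times the window. Across roughly the central 250 clones, the fit sees only deleted probes, settles at −0.19 and subtracts the entire signal. The dye swap won't help, because the same thing happens in both orientations.

At each breakpoint the curve passes smoothly through a sharp step. That leaves a brief positive residual just outside the deletion and a negative one just inside, each peaking at roughly 0.1 and fading within about 25 clones. Those peaks are below threshold, although noise may push a few clones over and occasionally produce a tiny gain or loss call.

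You will therefore see an essentially flat profile around zero, with a small paired blip at each end and no 300-clone deletion call. To recover it, segment the dye-swap-averaged data before loess and give candidate segments zero weight, interpolating the baseline across them, or estimate the wave from GC content or independent normal hybridizations. Adding a simulated −0.19 shift across 300 clones to a normal profile will confirm that the revised pipeline keeps it.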